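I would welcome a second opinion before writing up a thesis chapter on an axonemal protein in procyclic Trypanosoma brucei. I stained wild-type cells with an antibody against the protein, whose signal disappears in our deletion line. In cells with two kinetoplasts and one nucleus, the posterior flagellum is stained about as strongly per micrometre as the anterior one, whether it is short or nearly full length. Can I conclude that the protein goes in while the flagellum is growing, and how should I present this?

A rushed reading of evenly labelled flagella can mistake a late protein for an early one when the signal comes from a C-terminal fusion. Such tagging sometimes removes the old flagellum's enrichment while sparing localisation, possibly by exchanging the regulatory 3′ untranslated region or disrupting protein interactions. Those experiments need confirmation from an N-terminal fusion keeping that region, or from untagged cells.

You stained wild-type cells with a specific antibody, so both the gene and the protein are unaltered. The ordinary interpretation holds, and you need no tagged lines.

Trace both flagella in unsaturated images, subtract local background, and express each signal per micrometre. Divide the posterior, new flagellum's value by the anterior, old flagellum's value within each cell. Show those ratios against new flagellum length, beside representative images and your deletion control.

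Provided the points lie around one throughout growth, as you describe, write: "The native protein was detected at similar levels per unit length in new and old flagella, supporting its incorporation during axoneme assembly."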